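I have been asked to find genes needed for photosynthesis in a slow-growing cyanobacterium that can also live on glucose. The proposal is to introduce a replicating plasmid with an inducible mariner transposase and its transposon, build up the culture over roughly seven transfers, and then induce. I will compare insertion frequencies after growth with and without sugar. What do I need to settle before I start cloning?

My instinct is to take Himar1 C9 for its activity. If I needed only a brief expansion on a temperature-sensitive plasmid, I would start there happily, since that yields dense libraries in Enterococcus faecium. But my cells must hold the construct for seven transfers. In at least one Chlamydia strain, cells with C9 and its transposon on the same replicating plasmid die out in around four to six selective passages, without induction. Leaky expression is the likely cause. I don't know that my organism will do the same, but I can't assume that withholding inducer protects it.

First, I'll build C9, an empty vector and a fallback together, because growth is too slow to test them in turn. The fallback will be E137K with glutamine at 131, controlled by both an inducible promoter and a riboswitch that function in my host. E137K survives and makes insertions in Chlamydia. Here it is only a reasonable candidate, and with under half of C9's activity in E. coli, I won't prefer it automatically.

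Second, I'll take three independent transformants of each through all seven transfers uninduced. This is the test that matters most. I'll select for the backbone marker, since resistance from the transposon wouldn't tell me that the plasmid remains, and I'll plate for colony counts every time.

Third, I'll read those counts against the empty vector, which must itself grow well. If C9 keeps pace, it stays. If it fails or fades, I'll turn to E137K. If that fades too, I'll repeat with something weaker, such as wild-type Himar1.

Fourth, I'll split a stable line, induce half, and sequence both halves. I need more distinct chromosomal insertions in the induced half.

I'll order all three plasmids now, and give the photosynthesis screen to the most active enzyme that clears both tests.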